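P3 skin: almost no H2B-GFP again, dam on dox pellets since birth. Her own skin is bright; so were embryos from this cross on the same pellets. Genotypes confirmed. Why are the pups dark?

Most likely the pups aren't getting enough dox. Embryos receive it across the placenta, but newborns depend on milk, which probably delivers too little. The bright dam and embryos show that the pellets and transgenes work. Three days is also short, since dams often eat little around delivery.

The next step depends on when the label needs to start:

- For postnatal labeling, inject each pup at P0 with 100 mg/kg intraperitoneally and keep the dam on 625 mg/kg pellets. Use 10 µL/g of fresh, sterile 10 mg/mL dox in saline and a 30G or finer needle. Pause before withdrawing to limit leakage, and track weights. Skin may need repeat dosing, so if signal is weak, try 25 mg/kg subcutaneously each day (10 µL/g of 2.5 mg/mL).
- If bright skin at P3 is all that matters, start the pellets around E14 to E16. H2B-GFP is stable, so this won't prove postnatal induction, and dividing cells will dilute it unless dosing continues.
- If handling is a problem, try richer pellets or 2 mg/mL dox in the dam's sucrose water, though this still relies on milk, as would injecting her.

The quickest test is to inject half a litter and compare with uninjected littermates at 48 hours, sampling away from the injection site and imaging alongside a known positive. Bright injected pups confirm a delivery problem. If they stay dark, check injection technique, stain sections with anti-GFP to catch weak signal, and check rtTA expression in P3 skin.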